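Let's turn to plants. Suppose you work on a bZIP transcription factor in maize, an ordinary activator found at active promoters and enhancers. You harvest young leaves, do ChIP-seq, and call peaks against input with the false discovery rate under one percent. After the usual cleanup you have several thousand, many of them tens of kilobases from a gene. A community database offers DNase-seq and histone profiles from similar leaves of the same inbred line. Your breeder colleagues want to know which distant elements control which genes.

You might think that ninety-nine percent of those peaks must be real. But that threshold concerns read counts relative to input. It makes no promise about validation. A quarter of your peaks, possibly more, could sit in closed chromatin, and for this kind of factor most of those won't hold up. Worse, they are mainly distal, exactly the class the breeders asked about.

So here is the step to remember. Take the strongest 250 bases or so of each peak, and keep it only if it directly overlaps a DNase-sensitive region. A map from closely related material, like those leaves, will do. Put the rest in another file, and use the same rule for any factor you compare.

Then check your work. Generate a thousand random sets of regions, matched in size and drawn from input read positions. Your overlap should be far above theirs. Next, tally losses for promoters, meaning peaks centered within about 500 bases of a start site, and for distal peaks. If losses are heavy, question the antibody or the map.

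Now go to the bench. Randomly pick ten to fifteen kept peaks, as many discarded peaks, and as many open regions with no peak. Run qPCR on two independent ChIPs. Normalize to input, divide by the average of two negative regions, and call twofold or better bound. Only the kept group should pass regularly. The discards should also be much poorer in motifs, active marks, and partner binding. If they aren't, rethink the filter. Finally, assign genes and look for motifs, with promoters and distal sites handled separately.

You will lose some true sites. The evidence about discards is thin, and deep, well-replicated data may gain less, so do that qPCR, remembering that it can't reveal antibody cross-reactivity. And never filter this way for pioneers, heterochromatin proteins, or treatments that remodel chromatin relative to your map.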